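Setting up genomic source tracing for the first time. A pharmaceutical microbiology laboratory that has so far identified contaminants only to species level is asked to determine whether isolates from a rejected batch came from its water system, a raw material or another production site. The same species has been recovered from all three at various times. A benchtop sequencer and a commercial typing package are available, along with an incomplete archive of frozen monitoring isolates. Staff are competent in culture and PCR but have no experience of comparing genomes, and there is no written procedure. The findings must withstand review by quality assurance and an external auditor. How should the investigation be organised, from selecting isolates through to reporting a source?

Run it as a formal investigation under a protocol approved by quality assurance before sequencing, and have an accredited laboratory confirm the decisive isolates. The protocol should fix isolate selection, quality limits and interpretation rules. If the deadline is tight, outsource everything and qualify the local method afterwards.

Inventory the archive and record its gaps. Include three to five colonies per positive batch sample where available, and isolates from all three candidate sources spanning the manufacturing date. Resample water outlets and retained raw material, ideally before further sanitisation. Several isolates per source are needed because biofilms can hold multiple lineages. Confirm purity and identity, freeze stocks and document custody.

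Qualify the workflow on a reference strain, known unrelated isolates and replicate extractions across runs and operators. This trains staff and measures technical variation. Reasonable starting limits are 50-fold coverage, the expected genome size, no evidence of mixture and at least 95% of core loci called. Include a blank and a control strain in each run, and lock software versions and settings.

Compare isolates by core genome MLST if the package has a suitable scheme, then resolve close matches by whole-genome SNP analysis against a closely related reference. Without a scheme, go directly to SNPs. No universal cutoff exists, so judge distances against replicate variation, diversity within each source and unrelated public genomes. Where sources carry very similar strains, a cutoff or UPGMA tree may group an unrelated isolate with the batch. Prefer a rooted neighbour-joining tree for the allele data, since it allows unequal rates of change, and check that the SNP tree agrees.

Name a source when the batch isolates fall within its clade, the alternatives lie clearly outside it, and records show a plausible route and timing. If several sources match, look for a shared supplier or transfers between sites. If none does, report the source as unresolved and extend sampling, since an incomplete archive cannot exclude one.

The report should grade each candidate as supported, not supported or inadequately sampled, with raw reads, audit trails and independent review retained. Link it to corrective actions and follow-up monitoring that shows whether they worked.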